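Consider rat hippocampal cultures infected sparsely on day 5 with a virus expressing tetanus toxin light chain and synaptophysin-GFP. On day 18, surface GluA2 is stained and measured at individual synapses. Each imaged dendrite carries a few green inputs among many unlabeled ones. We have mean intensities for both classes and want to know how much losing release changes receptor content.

Let active synapses have mean A and silenced synapses mean S. Because the toxin is catalytic, it can destroy VAMP2 at expression levels below GFP detection. A fraction f of unlabeled inputs is therefore silent, even under the strictest cutoff.

Assuming full silencing, their mean is N = (1 − f)A + fS, so

S − N = (1 − f)(S − A).

More synapses only estimate this shrunken difference more precisely.

To find f, stain for uncleaved VAMP2, selecting terminals by bassoon with VAMP2 hidden. Let the VAMP2-negative fractions be q for unlabeled terminals in toxin cultures, s for green ones, and b in toxin-free cultures. Then q ≈ fs + (1 − f)b, giving f ≈ (q − b)/(s − b). Measure it, since existing evidence is qualitative and from one system.

To make f zero, take controls from sister cultures infected the same day, equally sparsely, with reporter-only virus. Compare green inputs with green inputs so viral preference cancels, using coverslips as units and preparations as blocks. Network differences do not cancel, so compare overall activity. This contrast alone cannot establish synapse specificity.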